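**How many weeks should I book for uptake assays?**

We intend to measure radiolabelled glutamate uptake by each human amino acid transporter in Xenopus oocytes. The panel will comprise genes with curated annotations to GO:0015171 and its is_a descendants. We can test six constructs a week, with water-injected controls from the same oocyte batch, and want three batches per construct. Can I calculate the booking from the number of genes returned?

**Best answer**

Variation in background uptake between batches is the obvious worry, and your matched controls cover it.

Your schedule, however, rests on a head count taken through a taxonomy. Such counts swell when a group has been given the wrong parent, because all its members qualify automatically, without any individual record being false.

Here the surplus could be ionotropic glutamate receptors. If all 18 human genes came through, you would spend nine weeks on them, and might record them as transporters that failed to work in oocytes.

Curated annotations don't protect you from a wrong is_a link, and the 2025-03-16 GO release has one: glutamate-gated ion channels (GO:0004970) descend from amino acid transporter activity despite conducting inorganic ions.

Settle the terms before counting genes. In the release you use, read each descendant that supplies candidates and ask whether an amino acid actually traverses the membrane. Drop offending branches whole, including GO:0004970, and count the distinct genes directly annotated to the surviving terms. Multiply that number by three and divide by six to get your minimum booking in weeks.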